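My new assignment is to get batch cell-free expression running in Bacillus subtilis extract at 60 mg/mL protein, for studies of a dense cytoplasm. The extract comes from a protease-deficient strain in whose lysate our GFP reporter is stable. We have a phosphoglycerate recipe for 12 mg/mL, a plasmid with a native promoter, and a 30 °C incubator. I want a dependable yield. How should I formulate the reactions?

Bacillus is notorious for proteases, but our reporter survives in this strain's lysate. The real unknown is that my only recipe belongs to a mixture one fifth as concentrated. Optima in a many-component reaction can move together, so copying the old amounts could put me far from the new peak.

In E. coli extract, the amount that needs to move is that of the nucleoside triphosphates (NTPs), whose optimum rises with extract concentration. Standard levels there can make concentrated reactions much worse than dilute ones. With the cause uncertain, I can only suspect the same of Bacillus, but if it holds, copying our recipe would make a workable system look hopeless.

I'll therefore leave NTPs out of the premix and titrate them at the concentration I intend to use. Two to three times the usual level recovers much of the loss in E. coli, despite inhibiting dilute reactions, so I'll test 1×, 2× and 3× our recipe's amount at 12 and 60 mg/mL, going toward 6× if needed. Magnesium gets retuned afterwards, because nucleotides bind it. If Bacillus behaves alike, the peak should shift upward at 60 mg/mL on separate days, and I'll adopt that higher level.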